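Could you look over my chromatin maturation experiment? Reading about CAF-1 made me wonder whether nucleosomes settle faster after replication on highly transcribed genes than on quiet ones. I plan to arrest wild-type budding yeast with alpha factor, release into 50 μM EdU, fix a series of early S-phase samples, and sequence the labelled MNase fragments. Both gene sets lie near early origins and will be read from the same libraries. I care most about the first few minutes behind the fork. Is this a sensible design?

Yes, go ahead with EdU. The label becomes a concern in cells lacking CAF-1 function, such as cac1Δ, where that dose can activate the checkpoint and obstruct S phase. Your comparison is between genes within wild-type cells, which tolerate these conditions.

Release as planned and sample closely as the first origins fire. Digest with MNase and save some of each digest as input. Attach biotin to the labelled DNA by click chemistry, capture it on streptavidin, and sequence both captured and input material.

Check that the earliest nascent reads peak at origins. Origins fire at different moments in different cells, so estimate DNA age from the reads: take the one-sided distance from isolated origins that contains half of them and divide by about 1.6 kb/min. Then compare promoter-aligned nucleosome peaks with input for each gene set, matching the sets for distance from origins.

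EdU reaches DNA about three minutes old. Since organization recovers with a half-time near two minutes and is mostly complete by five, your earliest samples will be the most informative.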